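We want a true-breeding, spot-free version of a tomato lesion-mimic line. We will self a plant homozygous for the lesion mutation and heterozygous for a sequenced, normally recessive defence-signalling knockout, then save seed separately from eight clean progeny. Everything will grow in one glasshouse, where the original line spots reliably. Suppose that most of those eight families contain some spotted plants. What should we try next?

Best answer: Your selection assumes that only homozygotes can show the suppressed phenotype. Yet being recessive is not a fixed property of an allele. When a process has to cross a threshold, the modest loss in a heterozygote may stop it as effectively as a complete knockout.

If that applies to your spots, about two thirds of the clean plants you pick will be carriers, and their families will segregate. You might decide that suppression is unstable and abandon a good line. Another round of picking by eye within those families would have the same odds.

This does happen in Arabidopsis, where one copy of normally recessive sid2 prevents atips1 lesions, and selfed carriers give three clean plants for each lesioned one. A threshold is only the suggested reason, and other lesion mutants needn't behave alike, so test it in your tomato.

Genotype clean and spotted plants from the segregating families, grown beside the original line at the same age. If suppression is dominant, about a quarter should be spotted, all with two functional copies, and the heterozygotes should be clean. Then save seed only from plants confirmed as knockout homozygotes, and check that a sample of their offspring stays clean before bulking up.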